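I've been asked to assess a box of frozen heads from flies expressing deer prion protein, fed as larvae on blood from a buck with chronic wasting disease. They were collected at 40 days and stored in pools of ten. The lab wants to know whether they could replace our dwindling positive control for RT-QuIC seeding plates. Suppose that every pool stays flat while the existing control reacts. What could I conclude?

I would be reading a negative from an assay established with brain, on flies given something else. That misleads whenever the missing signal is taken to mean a missing agent. Infected blood makes these flies lose climbing ability and die early without detectable seeding, perhaps because its prions are sparse or propagate differently. Flat curves are therefore likely, and would say nothing about the buck.

But nobody is asking about the buck. A positive control has to react in this particular assay, and heads that don't are useless for that, whatever they harbour. Climbing data couldn't change the decision. I'll run the pools in our usual replicate wells beside the existing control and a negative. If they stay flat, I'll report them unsuitable as control material.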